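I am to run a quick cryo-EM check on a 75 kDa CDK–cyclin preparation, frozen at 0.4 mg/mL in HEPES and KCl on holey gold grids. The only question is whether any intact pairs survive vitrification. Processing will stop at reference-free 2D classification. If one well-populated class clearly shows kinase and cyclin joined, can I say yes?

This is a small particle in a thin film, where molecules may nearly all lie alike, probably with one face against the air–water surface. CDK–cyclins can do so to an extreme degree. When the goal is a 3D map, the missing views smear the density, which is why one would try a lysine-rich peptide before freezing.

My particles may well be biased too. But I am only asking whether intact pairs exist, and one clear view of both subunits establishes that. Alignment at a surface could hide a subunit behind its partner, but the supposed class shows both. I'll freeze in plain buffer, collect untilted and classify normally. Given that class, I'll report that intact complex survives.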